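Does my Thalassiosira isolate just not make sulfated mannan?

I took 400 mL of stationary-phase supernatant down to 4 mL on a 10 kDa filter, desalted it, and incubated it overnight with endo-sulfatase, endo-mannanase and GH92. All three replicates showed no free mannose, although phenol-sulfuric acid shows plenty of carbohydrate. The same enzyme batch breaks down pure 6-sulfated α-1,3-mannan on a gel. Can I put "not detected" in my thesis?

Best answer: Write "inconclusive" for now. Enzymes that work on pure mannan can do nothing in concentrated exudate, possibly because other sulfated glycans bind them, though that is unproven. Enrich the mannan by anion exchange, starting with a 1.35 M NaCl wash and a 2.5 M elution, and verify those cuts for your isolate. Desalt and digest again. Also, your mixture mainly makes mannose-6-sulfate, so measuring free mannose takes a second, exo-acting sulfatase. "Not detected" becomes defensible once you have fixed both problems and a mannan spike is recovered as well as in buffer.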